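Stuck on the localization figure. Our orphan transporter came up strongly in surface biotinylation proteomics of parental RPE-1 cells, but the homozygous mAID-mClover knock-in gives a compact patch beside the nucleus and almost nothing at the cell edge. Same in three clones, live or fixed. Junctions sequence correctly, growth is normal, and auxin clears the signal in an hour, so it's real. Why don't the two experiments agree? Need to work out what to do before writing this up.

The likeliest explanation is that the tag is disrupting trafficking and holding your transporter in or near the Golgi. Auxin sensitivity shows that the patch is your fusion protein, but not that the untagged protein lives there. All three clones would share that artifact, and growth can be normal if a small, correctly delivered pool is enough or the transporter is dispensable.

Less likely, the native protein is mostly intracellular, with a small surface pool that proteomics picks up well, or the hit came from biotin entering damaged cells.

I'd work through it in this order:

1. Repeat the surface biotinylation on parental and knock-in cells side by side, at matched confluence. Measure input and surface fractions with an antibody to the transporter or targeted mass spectrometry. Include a no-biotin sample, transferrin receptor and an intracellular control such as GM130. A lower surface fraction in the knock-in implicates the tag, similar fractions suggest a real minor surface pool, and GM130 in the pulldown means you need gentler labeling or better washing.
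2. Co-stain the patch for GM130, TGN46, Rab11 and LAMP1, since Golgi, recycling endosomes and lysosomes all gather beside the nucleus. Take longer exposures to look for a faint surface pool. If you have a usable antibody, stain parental cells too, with a knockout control.
3. Inspect the tagged end for sorting signals. A C-terminal fusion blocks a PDZ-binding motif and can interfere with nearby export, dileucine or tyrosine motifs.
4. Make a separate knock-in with only HA or ALFA, reusing your guide and arms, and image it beside the degron line. Dropping just mClover may not help, since even mAID can disturb trafficking at an end that tolerates a small epitope. If the small tag also stays inside, try the other terminus, respecting any signal peptide. If both ends fail, try a poorly conserved extracellular loop, which also allows staining without permeabilization.

Hold off on presenting the patch as the native location. If untagged protein shows it too, report an intracellular pool with a surface fraction. Otherwise, use the retagged line for the figure. The degron line can still serve for depletion, but compare it untreated with parental cells, because it may already be short of surface transport. Confirm any auxin phenotypes by degron-free rescue and an independent knockdown.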